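Suppressing something seldom removes all of it, and the leftovers can have a large effect. Soil given a supposedly sterilising radiation dose may still harbour a few resistant bacteria. Once moistened, they can multiply and swell the colony counts of an experiment on another organism.

Likewise, Pichia yeast denied the methanol that triggers protein production can still give a fully dark antibody stain. With a strong secretor, slight background production is probably enough to saturate the test. Each baseline can read high because its emptiness was assumed.

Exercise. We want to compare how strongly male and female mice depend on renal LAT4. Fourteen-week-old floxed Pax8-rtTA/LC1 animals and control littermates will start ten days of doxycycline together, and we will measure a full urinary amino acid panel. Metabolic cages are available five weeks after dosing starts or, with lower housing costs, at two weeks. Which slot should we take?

Solution. The knockouts are the baseline assumed to be empty. Deletion matches the irradiation or methanol withdrawal, while transporter already in the tubules matches the survivors or background protein. Its continued work would make both sexes seem less dependent than they are. Bacteria and secreted protein build up with time, whereas this leftover dwindles.

Take the five-week slot, because LAT4 protein disappears weeks behind its mRNA. Expect only about 30% cortical loss at two weeks, versus 90% at five with a booster. Give 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. Normal chow reveals little, so start isocaloric 18% and 40% casein groups by day 28. Collect on days 35–36, and verify depletion in each sex by immunoblotting cortex separately from medulla.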